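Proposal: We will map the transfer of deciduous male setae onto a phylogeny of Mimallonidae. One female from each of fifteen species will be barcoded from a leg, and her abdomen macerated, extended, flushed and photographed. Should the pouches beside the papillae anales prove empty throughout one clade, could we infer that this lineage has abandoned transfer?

Review: Your character is loose material, scored after processing. Whatever is weakly retained tends to leave first, and then looks naturally absent. The gene regulator YAP1, for instance, washes out of isolated nuclei while firmly bound histones remain. Intact pouch walls would be as falsely reassuring as those histones, because extension can eject most of the contents. Its frequency of doing so is unknown, but you risk presenting a dissection loss as an evolutionary one.

Please photograph both surfaces of the retracted terminalia before brushing or flushing. Then extend slowly, save what emerges from each side, compare it with the male's setae, and photograph again. Code transfer from the first images and saved contents, entering a lone empty female as unknown.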